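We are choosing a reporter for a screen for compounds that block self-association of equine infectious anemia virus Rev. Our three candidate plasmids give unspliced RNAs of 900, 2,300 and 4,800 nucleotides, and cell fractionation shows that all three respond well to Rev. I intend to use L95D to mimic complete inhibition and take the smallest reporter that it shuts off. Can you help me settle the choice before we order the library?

Export requires Rev to reach the nucleus, and L95D disrupts that localization as well as multimerization. It would silence even a reporter that could never detect your inhibitors.

Qualify the candidates with L95D carrying a C-terminal SV40 nuclear localization signal, or with the milder, normally localized E109K. Confirm nuclear staining, then choose a reporter whose export deficit clearly exceeds that of a short Rev-dependent control, since the fusion only partly restores localization. Your longest candidate is the likeliest, because dependence tends to rise with length, but each needs its own test.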